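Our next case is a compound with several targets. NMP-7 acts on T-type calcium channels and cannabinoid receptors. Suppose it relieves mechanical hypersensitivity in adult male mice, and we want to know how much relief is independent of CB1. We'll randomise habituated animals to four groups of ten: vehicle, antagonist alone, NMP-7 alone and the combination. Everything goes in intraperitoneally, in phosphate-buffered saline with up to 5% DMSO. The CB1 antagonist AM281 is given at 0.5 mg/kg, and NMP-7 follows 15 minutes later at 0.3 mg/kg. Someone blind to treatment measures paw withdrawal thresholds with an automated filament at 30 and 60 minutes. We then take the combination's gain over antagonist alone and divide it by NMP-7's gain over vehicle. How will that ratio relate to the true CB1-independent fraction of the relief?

The ratio should approximate the true CB1-independent fraction, within the scatter expected from ten mice per group. Subtracting the antagonist-alone group removes any effect of AM281 on baseline thresholds, leaving the relief that survives CB1 blockade.

We would overestimate that fraction if AM281 left much CB1 signalling intact. However, it is a brain-penetrant antagonist with nanomolar affinity, and 0.5 mg/kg is a conventional blocking dose in mice. Fifteen minutes allows absorption, our readings fall only 45 and 75 minutes after its injection, and it faces a low dose of NMP-7. Substantial escape is therefore unlikely. We can read a ratio near one as largely CB1-independent relief, near 0.5 as about half, and near zero as CB1-dependent.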